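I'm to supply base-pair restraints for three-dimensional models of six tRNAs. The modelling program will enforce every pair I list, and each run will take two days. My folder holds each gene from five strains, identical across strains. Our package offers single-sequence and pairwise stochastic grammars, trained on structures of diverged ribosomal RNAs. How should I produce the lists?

What strikes me is that my material has no variation, while one of these tools learned from material that had plenty. A rule set in one population treats that population's background level as everyone's. I remember that resistant Staphylococcus pettenkoferi can pass the genus-wide antibiotic disc test, probably because its clear zones start out so large that a passing one means little.

Conservation between my strains means equally little. Yet the pairwise grammar would probably count it in favour of pairing, and I'd spend days building models with loops pinned shut.

Feeding it identical sequences can add false pairs without recovering more true ones. Only one model backs the figure, but I'd expect tRNA precision about ten points below single-sequence folding, at the same sensitivity. I'll search outside the folder for homologs of about 55–80% identity, fold each target with one, and export only the target's pairs. Any tRNA left without a suitable partner goes through the single-sequence grammar.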